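A parasitologist would naturally assume that drug-treated Toxoplasma are dead if they clear no patches in a layer of host cells within a week. Yet a mitochondrial DNA repair mutant can survive atovaquone and need about twelve days to make its patches. Any deadline taken from fast cases risks recording slow ones as failures.

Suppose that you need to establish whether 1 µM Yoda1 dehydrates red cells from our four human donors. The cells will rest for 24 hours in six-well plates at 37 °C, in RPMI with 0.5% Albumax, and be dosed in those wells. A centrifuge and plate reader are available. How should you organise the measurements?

Here too you must choose when to stop. Water loss corresponds to the cleared patch, and the tempting deadline comes from saline with 2 mM calcium, where 30 minutes suffices. Borrow it, even with two hours added, and responsive donors will look unresponsive. In RPMI/Albumax, expect no detectable change through roughly 3 hours and first detection at about 6, probably because calcium is low.

1. Sample at 0.5, 3, 6 and 24 hours, always with donor-matched vehicle.
2. As a positive control, give the same dose for 30 minutes in buffered saline with 2 mM calcium.
3. Dilute 10 µL into 250 µL of graded hypotonic saline. Spin after 5 minutes and read supernatants at 415 nm.
4. Fit the tonicity giving half-maximal lysis. A value below vehicle indicates dehydration.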